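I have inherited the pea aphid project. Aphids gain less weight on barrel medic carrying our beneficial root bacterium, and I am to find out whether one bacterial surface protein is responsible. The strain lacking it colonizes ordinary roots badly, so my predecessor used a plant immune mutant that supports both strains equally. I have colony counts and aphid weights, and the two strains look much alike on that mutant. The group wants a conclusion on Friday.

An aphid's weight gain comes from how much sap it drinks and how well its body uses that sap. A plant can interfere with either, and my balance cannot tell which. Altering plant immunity might change which one suffers, even with colonization matched. So these similar weights could conceal a real effect of the protein, and they cannot vouch for the mutant.

I need uninoculated plants and both strains on both plant genotypes. I'll wire about 15 adults per group for 12 hours of electrical feeding recordings, examining each half as well as the total. I'll also grow at least 24 nymphs per group for five days, then move them all onto untreated normal plants. Recovery means that their daily gain in log weight catches up with that of transferred controls from the same genotype.

Drinking less and then recovering points to deterrence. Drinking at least as much and staying slow points to toxicity. Anything else stays open.

Then I can ask which group behaves like the parent bacterium on normal medic. If the deletion strain does, the protein isn't needed to trigger that response, though it may help through colonization. This reasoning comes from limited work on viruses, so on Friday I'll propose testing it here.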